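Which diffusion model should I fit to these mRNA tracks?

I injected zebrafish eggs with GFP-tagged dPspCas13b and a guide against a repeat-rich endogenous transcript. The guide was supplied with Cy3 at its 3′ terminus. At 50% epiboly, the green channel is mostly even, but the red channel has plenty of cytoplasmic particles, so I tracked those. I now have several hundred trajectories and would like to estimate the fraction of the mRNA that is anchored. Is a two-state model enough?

**Accepted answer**

Hold off on fitting, because those particles may not be your mRNA. Cy3 guides can form nonspecific cytoplasmic spots, and your featureless GFP channel suggests that targeting failed.

The prime suspect is dye position. A PspCas13b guide ends in its direct repeat, and attaching Cy3 there can eliminate labeling, probably by upsetting folding or protein recognition. That rests on little evidence, so include your present guide in this check:

1. Have the same spacer remade with Cy3 at the 5′ terminus and an untouched repeat ending in 3′-OH. This placement generally gives better contrast than bare RNA. Three 2′-O-methyl phosphorothioate residues at the spacer tip are optional.
2. Load 5.6 µM protein with 8.4 µM guide and inject roughly 1 nL per zygote. Run unmodified and non-targeting guides too.
3. Look for nuclear GFP puncta, disregarding big nucleolar aggregates, and confirm them with single-molecule FISH.

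Then track GFP particles, after separately validating the cytoplasmic ones by FISH. Only those tracks can tell you whether one or two mobility states are needed.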